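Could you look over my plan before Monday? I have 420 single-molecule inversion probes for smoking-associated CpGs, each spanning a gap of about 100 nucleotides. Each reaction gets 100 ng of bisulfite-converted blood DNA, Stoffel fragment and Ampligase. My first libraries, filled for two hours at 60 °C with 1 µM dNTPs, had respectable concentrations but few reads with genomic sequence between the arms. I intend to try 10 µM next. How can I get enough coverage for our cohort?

Reasoning from polymerase Km suggests adding dNTPs, but correct circles compete with empty and chimeric products, and more dNTP can mean fewer inserts. Start instead at 5–50 nM and fill for 16 hours at 50 °C. Evidence is thin and other labs' results are mixed, so sequence a full-panel pilot of 5, 50 and 500 nM at both 50 and 53 °C. Among conditions with high insert fractions, pick the one covering the most targets, since library concentration also counts empty circles. Budget for only about half of your unbalanced panel being usable.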